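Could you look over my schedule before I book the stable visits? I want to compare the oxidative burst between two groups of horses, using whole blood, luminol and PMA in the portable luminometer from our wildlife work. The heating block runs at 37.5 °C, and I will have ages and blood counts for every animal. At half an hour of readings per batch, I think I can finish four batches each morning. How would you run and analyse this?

A result from that schedule would understate both peak and total output, and could label slow responders as poor ones. Deer, bears and badgers reach their maximum in some 10–15 minutes, but you should expect horses to get there near minute 55. You would be switching off during the climb.

Plan fewer batches and give each a minimum of 90 minutes, with a reading every 5. Get the blood, heparinized, into the assay within 30 minutes of collection. Each tube takes 10 µl of it, plus 90 µl luminol at 10⁻⁴ M and 10 µl PMA at 10⁻⁵ M, making roughly 0.9 µM PMA. Pair it with a buffer control and keep both warm and dark.

Spend your first visit on just a few animals. Support for the equine timing is slim, and assay conditions may explain some of the delay, so see the signal drop before fixing your timetable. If it has not dropped, add time.

Commit beforehand to analysing light per neutrophil with a mixed model, using random horse intercepts and autoregressive errors. Let AIC decide whether age stays in, and treat peak and area as supporting summaries.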